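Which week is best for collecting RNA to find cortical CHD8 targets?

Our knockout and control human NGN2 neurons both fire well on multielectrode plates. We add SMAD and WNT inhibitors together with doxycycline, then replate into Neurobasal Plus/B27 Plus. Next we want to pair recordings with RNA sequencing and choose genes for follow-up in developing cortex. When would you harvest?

Fix regional identity before choosing a date, or your targets may reflect posterior neurons. Those inhibitors add little forebrain character alongside doxycycline, and immediate Plus promotes posterior genes without silencing the cells.

Give 500 nM LDN193189, 1 µM PD0325901 and 1 µM IWP2 for six days, wash, and then induce for two. Replate into ordinary Neurobasal with retinoid-free B27, and wait a week before starting Plus. Evidence comes from only a handful of lines, so verify high FOXG1 and TBR1 with low HOXA1 in your controls two weeks after replating, before paying for sequencing.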